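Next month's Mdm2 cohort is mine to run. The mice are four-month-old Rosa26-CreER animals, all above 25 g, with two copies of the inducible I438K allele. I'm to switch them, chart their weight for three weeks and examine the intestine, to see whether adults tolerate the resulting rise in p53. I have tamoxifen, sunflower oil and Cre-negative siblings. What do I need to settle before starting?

Most people would inject intraperitoneally and trust the siblings to reveal any harm from dosing. With I438K, that route produces gut damage and weight loss to humane endpoints in the mutants only. The siblings, having no switched allele, would look fine, and I'd wrongly blame the genotype alone. Delivered under the skin, the same tamoxifen gives efficient switching and p53 accumulation with essentially normal weight and intestine. So I'm writing subcutaneous injections into the calendar for everyone, at 3 mg on Monday and 2 mg each on Tuesday, Wednesday and Thursday.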